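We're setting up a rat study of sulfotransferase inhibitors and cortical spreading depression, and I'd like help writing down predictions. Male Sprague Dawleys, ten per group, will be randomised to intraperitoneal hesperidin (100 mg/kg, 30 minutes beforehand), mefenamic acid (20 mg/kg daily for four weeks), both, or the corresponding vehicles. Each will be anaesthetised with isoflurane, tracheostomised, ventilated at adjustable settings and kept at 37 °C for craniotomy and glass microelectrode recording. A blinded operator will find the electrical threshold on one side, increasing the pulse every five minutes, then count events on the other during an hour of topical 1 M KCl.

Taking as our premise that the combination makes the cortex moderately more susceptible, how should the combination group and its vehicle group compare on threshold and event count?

The combination group should have a lower electrical threshold and more events during the hour of KCl than its vehicle group. With a moderate effect, expect shifted group values with overlap between individual rats.

A more susceptible cortex needs less charge to start a self-propagating wave, so it should respond at an earlier step in the pulse series. Under continuous KCl, it should also reach the trigger point again sooner after each wave. Recovery time limits how often waves can recur, so the count will probably rise only modestly, perhaps by a few events per hour as a rough estimate. Thresholds tend to be skewed and are measured in steps, so compare them on a log scale or by ranks. With ten rats per group, one measure could reach significance while the other only points in the expected direction.

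Blood pressure, pH and blood gases also influence spreading depression, so could the preparation hide or imitate this effect? That would take a sustained difference between groups, or a disturbance severe enough to swamp the drug response. Here, randomised animals all receive the same anaesthetic and surgery, their temperature is held constant, and ventilation can be adjusted to keep carbon dioxide, oxygen and pH in range. Isoflurane somewhat suppresses spreading depression, but does so in both groups, and neither drug would be expected to cause major circulatory or respiratory disturbance at these doses. With the routine pressure and gas monitoring used to run a ventilated preparation, there is little reason to expect a bias that changes the comparison.

You can write the prediction as: "Compared with vehicle, hesperidin plus mefenamic acid will reduce the electrical threshold for cortical spreading depression and increase the number of KCl-evoked events per hour."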